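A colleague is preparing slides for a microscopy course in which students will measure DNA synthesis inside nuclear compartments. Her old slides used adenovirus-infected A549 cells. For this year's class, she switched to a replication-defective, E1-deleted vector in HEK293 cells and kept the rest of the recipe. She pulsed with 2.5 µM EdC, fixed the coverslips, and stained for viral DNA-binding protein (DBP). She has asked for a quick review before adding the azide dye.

The change of cell line means these slides should be remade. HEK293 cells support vector replication, but EdC does not usefully label viral DNA in them. Students would see DBP compartments with little more than background in the DNA channel, however well the click reaction ran. HER911 cells share the problem, and other lines need their own test because E1 has not been shown to cause it.

She should pulse new cultures with 50 µM 5-vinyl-2′-deoxyuridine (VdU) at 16 to 20 hours of infection. Fixation takes 15 minutes in 3% paraformaldehyde, quenching 10 minutes in 25 mM ammonium chloride, and permeabilization 5 minutes in 0.5% Triton X-100. After staining DBP in far-red, she should apply fresh acridine orange–6-methyl-tetrazine at 50 µM in PBS for 4 hours at 37°C. Intercalation lets this probe detect VdU where ordinary tetrazine dyes fail.

Before making the class set, she should verify that the signal follows DBP and is stronger than on an infected, probe-stained coverslip that received no VdU.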